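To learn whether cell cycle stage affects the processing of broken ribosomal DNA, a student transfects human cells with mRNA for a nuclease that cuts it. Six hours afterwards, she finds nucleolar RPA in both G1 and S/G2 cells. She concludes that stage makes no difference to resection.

**Does her conclusion follow?** No. S/G2 cells acquire RPA within about 2 hours and G1 cells from about 4, so her sample can miss the difference.

**What should she do next?** She should fix at 0, 1, 2, 4 and 6 hours, confirm comparable cutting, and compare the RPA-positive fraction of damaged cells between stages, chiefly at 1–2 hours.

**What would early separation followed by convergence mean?** Prompt resection depends on stage, while G1 responds after lengthy exposure. Break persistence through recutting is a possible but unproven cause.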